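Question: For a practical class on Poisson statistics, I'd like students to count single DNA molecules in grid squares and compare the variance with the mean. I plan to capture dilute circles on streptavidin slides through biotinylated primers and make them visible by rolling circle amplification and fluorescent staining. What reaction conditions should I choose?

Best answer: The exercise needs each molecule to be scored exactly once, yet what the students will score is a floppy polymer grown on a solid. Such polymers can spread, probably by sticking, until it is unclear where one ends or whether it is there at all.

In unsupplemented phi29 buffer, your products will be dim and lobed. Overlooked ones will lower the mean, while lobes counted separately will make a random scatter look clustered.

Have 15% PEG 4000 present throughout amplification, and each captured circle will give roughly one round, bright dot. Compaction oligonucleotides work far less well. Make up 50 µl per well containing 15 µl of 50% PEG, 1× phi29 buffer, 0.25 mM dNTPs and 10 units of polymerase, and incubate it sealed in a humid box for two hours at 37 °C.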